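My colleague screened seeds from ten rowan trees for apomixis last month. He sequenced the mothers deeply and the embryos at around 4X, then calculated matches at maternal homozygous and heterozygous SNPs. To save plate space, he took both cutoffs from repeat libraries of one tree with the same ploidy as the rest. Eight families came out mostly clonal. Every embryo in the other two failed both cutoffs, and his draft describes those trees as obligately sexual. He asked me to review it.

The draft cannot yet support that description, because nobody has measured how well those two trees match themselves. Background error can vary with genotype even at equal ploidy, depth and chemistry, making a whole family of clones look outcrossed.

I would mark both families unclassified and sequence one to three independent libraries of each mother's DNA at 4X. Thinning her existing reads would miss differences between libraries. He should filter the replicates like embryos and plot their scores tree by tree.

Trees that agree can share cutoffs. Any low group needs its own, set by fifth-percentile quantile regression on its controls, with coverage tested as a predictor. If that group lacks known clones, he should lower its heterozygous cutoff by the gap between the fifth percentiles of ordinary replicates and known clones, adding such clones to the run.

Embryos scoring like their mother's replicates show no sign of a pollen parent's alleles. Since a few replicates give rough cutoffs and recalibration can still miss clones, he should also check both families by flow cytometric embryo-to-endosperm ratios, ideally from the same harvest.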